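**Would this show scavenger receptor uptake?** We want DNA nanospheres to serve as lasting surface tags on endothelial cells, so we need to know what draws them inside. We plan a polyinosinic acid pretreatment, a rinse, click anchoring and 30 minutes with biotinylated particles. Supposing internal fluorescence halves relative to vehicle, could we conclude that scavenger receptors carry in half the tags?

**Best answer**

You would be equating everything a reagent removes with the thing it is sold to block. That overcounts whenever it also removes a second contributor. Honey researchers meet this with catalase, which destroys peroxide but can also blunt another antibacterial ingredient, methylglyoxal, making peroxide look too important.

Your second contributor is the supply of tags on the membrane. With fewer attached, fewer would enter even through untouched machinery, and you might redesign your tags to evade the wrong receptor.

So no, not from that result alone. In this system, inhibitor pretreatment, polyinosinic acid included, reduces surface binding along with uptake. Click anchors don't prevent it, and the reason is unknown. Plan on both signals dropping. Saturate outside particles on fixed cells with one streptavidin colour, then permeabilise and stain with a second. Express each relative to vehicle. If the surface signal also halves, poorer attachment could explain your result. If it falls far less, entry is probably impaired too.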